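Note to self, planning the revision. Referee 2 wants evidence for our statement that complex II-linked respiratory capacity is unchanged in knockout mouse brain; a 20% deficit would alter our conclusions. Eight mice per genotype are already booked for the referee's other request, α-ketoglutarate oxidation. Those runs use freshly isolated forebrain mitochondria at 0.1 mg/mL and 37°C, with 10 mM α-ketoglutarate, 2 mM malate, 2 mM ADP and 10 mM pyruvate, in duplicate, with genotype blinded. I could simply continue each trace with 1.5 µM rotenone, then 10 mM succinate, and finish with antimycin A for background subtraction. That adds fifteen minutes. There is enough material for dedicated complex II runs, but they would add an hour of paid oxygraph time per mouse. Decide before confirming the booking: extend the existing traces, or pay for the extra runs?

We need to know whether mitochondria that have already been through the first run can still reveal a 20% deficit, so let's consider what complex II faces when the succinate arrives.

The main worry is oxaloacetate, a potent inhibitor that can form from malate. We should go through what each ingredient does to that pool. Pyruvate supplies acetyl-CoA to consume it, and rotenone raises NADH, which favours malate. Both help us. α-Ketoglutarate, though, is a product of the transamination by which glutamate removes oxaloacetate, so 10 mM of it opposes that removal, and rotenone does not block the reaction. We have influences in both directions and cannot calculate the balance.

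The outcome had to be measured, and we have only limited experimental evidence to go on. In brain mitochondria, starting with α-ketoglutarate and malate can leave succinate respiration at least 40% lower than starting with glutamate and malate, rotenone notwithstanding, and can erase a group difference of about 20%. Oxaloacetate is the likely explanation, though unproven. We could see the suppression for ourselves by splitting one preparation between the two mixtures. Since we want to claim that nothing changed, an assay that can erase the very deficit in question is no saving.

We should pay for the extra hour per mouse. Those runs get 10 mM glutamate, 2 mM malate, 2 mM ADP and 10 mM pyruvate, followed by 1.5 µM rotenone, 10 mM succinate and antimycin A. We keep our statement only if the confidence interval for the genotype ratio rules out a 20% loss.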